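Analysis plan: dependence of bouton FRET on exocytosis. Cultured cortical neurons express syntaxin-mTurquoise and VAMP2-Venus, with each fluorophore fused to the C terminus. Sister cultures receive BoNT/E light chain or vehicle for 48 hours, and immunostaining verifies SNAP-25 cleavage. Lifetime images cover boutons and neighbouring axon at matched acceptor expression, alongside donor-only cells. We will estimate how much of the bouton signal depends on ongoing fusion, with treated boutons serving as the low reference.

Subtract the treated boutons' bound fraction from that of vehicle boutons, using the normalised fast amplitude corrected for incomplete decay. This reference would be misleading with N-terminal tags, because the two uncleaved SNAREs stay associated in silenced boutons, leaving roughly 15% bound. Our tags are C-terminal and report only post-fusion cis complexes, which nearly disappear after two days without exocytosis. Treated boutons should therefore approach the donor-only level, as should shafts. We will report the simple difference as fusion-dependent signal, with no allowance for a persistent bouton pool.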